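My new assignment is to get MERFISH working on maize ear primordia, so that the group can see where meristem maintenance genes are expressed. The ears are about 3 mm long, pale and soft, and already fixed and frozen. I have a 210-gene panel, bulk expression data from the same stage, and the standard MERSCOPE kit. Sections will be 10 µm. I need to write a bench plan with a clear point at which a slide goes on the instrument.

The kit's endpoint is a transparent section, which makes sense for tissue made largely of protein and lipid. My ears also have polysaccharide walls, and I don't expect protease or detergent to remove those. Young wheat inflorescences can remain visible and still image well, probably for that reason. If I insist on transparency, I may never load anything. What I need is background dim enough for spots to show, so I will clear by the clock and decide by fluorescence.

I'll begin by mounting more sections than I need, because some may detach, have degraded RNA or capture poorly. Before adding probes, I'll save a baseline at 10× in the DAPI channel, along with the light settings. Next comes photobleaching under 70% ethanol for 3–8 hours, with a matched image telling me whether to keep going.

Once the sections are hybridized and in gel, they get one day of clearing buffer plus proteinase K at 47 °C. Then they sit in clearing buffer alone at 37 °C for one to four days, depending on the queue. I won't add fresh enzyme just because I can see an ear.

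On imaging day I'll inspect the unstained background and give it a further 3 hours of light if necessary. Then I'll stain with DAPI and PolyT and make sure both took. My loading rule is a finished digest, reduced autofluorescence and easily distinguished nuclei.

I'm borrowing unoptimized wheat timings with no brightness threshold, so the first run is a pilot against which I'll calibrate my saved pictures. I'll check marker locations and use loose, panel-dependent wheat benchmarks: about 80–150 transcripts per retained cell, roughly 0.3% blanks, and a Spearman correlation around 0.6–0.7 against bulk. If we move to thicker sections, woody cobs or pigmented tissue, I'll pilot those separately.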